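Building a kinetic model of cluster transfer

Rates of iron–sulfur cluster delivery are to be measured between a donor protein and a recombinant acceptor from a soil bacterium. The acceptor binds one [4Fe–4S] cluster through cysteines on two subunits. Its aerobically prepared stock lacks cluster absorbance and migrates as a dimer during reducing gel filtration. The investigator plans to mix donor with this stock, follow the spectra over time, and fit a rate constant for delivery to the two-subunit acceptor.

Absence of cluster absorbance does not show that a binding site is vacant. A colorless metal, such as zinc, may fill the site and fasten together subunits that would otherwise be separate, even under reducing conditions. The fitted rate could then include metal displacement, and the model would place dimerization before cluster binding when it really results from it. The acceptor must be identified before any curves are fitted.

Thorough metal removal matters most. Treat the stock with 100 mM dipicolinic acid and 25 mM MOPS at pH 7.0, overnight at room temperature, rather than relying on brief EDTA treatment. Chromatograph it and the original stock at identical concentrations on a single calibrated column in degassed, reducing buffer. Conversion to monomer is evidence of a metal link.

Next, prepare a cysteine-to-alanine mutant of the shared site and establish by circular dichroism or NMR that it folds. If it is monomeric both before and after chelation, the link lies at that site. Where a second cluster site exists, remove it independently to ask whether the shared one is enough.

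Then show that cluster rebuilds the dimer. Incubate chelator-free monomer overnight under anaerobic conditions with 5 mM DTT and up to twelve equivalents each of ferric chloride and sodium sulfide. After desalting, part of the protein should elute as colored dimer, while unloaded monomer stays colorless and the mutant stays monomeric.

Quantify iron and acid-labile sulfide immediately, because hours of storage can cost cluster even without oxygen. When cluster is confined to dimers, divide bulk iron per two subunits by 4f, f being the proportion of protein that is dimeric. This gives clusters per dimer; subtracting those at other sites gives bridging occupancy.

If the results concur, run the kinetics with stripped monomer and include cluster-driven dimerization in the scheme. Retain a preformed dimer if it resists both mutation and verified metal removal. The approach has been little tested beyond one purified protein, so confirm metal loss by elemental analysis, and remember that cellular partners may alter the acceptor's state.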